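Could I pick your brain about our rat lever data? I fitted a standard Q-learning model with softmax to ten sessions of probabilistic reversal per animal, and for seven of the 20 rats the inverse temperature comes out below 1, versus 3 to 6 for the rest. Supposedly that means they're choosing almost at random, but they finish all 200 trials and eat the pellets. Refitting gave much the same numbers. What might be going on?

My best bet is that those seven follow a rule your model can't express, most likely favouring one lever. A low inverse temperature only means that choices don't track the fitted values, and ignoring the contingencies still earns pellets on about half the trials.

Plot each rat's choices against the reversals. Mostly one lever suggests side bias, long runs on either suggest perseveration, and zigzagging suggests alternation. Refit with side bias and previous-choice terms. If rats stay on the old lever long after reversals, try a slowly fading average of past choices too, since a one-trial term can leave a lingering habit looking like randomness. Also check the learning rates, because near zero the inverse temperature is poorly determined.

If they're equally likely to stay after wins and losses, they probably aren't using the feedback. Fit early and late sessions separately to catch slow learners, and if the problem persists, check the levers and retrain at 100/0.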